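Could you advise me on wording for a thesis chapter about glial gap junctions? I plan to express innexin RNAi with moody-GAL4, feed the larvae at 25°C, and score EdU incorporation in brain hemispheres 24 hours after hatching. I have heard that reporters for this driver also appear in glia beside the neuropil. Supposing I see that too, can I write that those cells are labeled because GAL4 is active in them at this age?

Write that it is the likely reason. In such hemispheres, moody-GAL4 labels nearly half of neuropil glia along with most subperineurial glia, and you can state that outright. Ongoing activity that delivers RNAi to both is the best reading, although reporter carried over from embryogenesis, or feeble expression, could light up cells without meaningful knockdown.

Cross your stock to a nuclear reporter, stain for Repo, and count labeling by subtype in about ten hemispheres raised as for EdU. If both groups are substantially labeled, attribute any EdU change to "moody-GAL4-expressing cells, including subperineurial and some neuropil glia."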